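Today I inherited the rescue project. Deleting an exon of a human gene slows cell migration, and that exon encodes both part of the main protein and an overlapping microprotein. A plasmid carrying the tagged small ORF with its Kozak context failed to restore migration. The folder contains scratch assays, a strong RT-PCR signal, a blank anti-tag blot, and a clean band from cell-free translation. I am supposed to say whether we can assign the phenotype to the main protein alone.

A failed rescue counts only if the cells received the microprotein, and nothing here shows that they did. The RNA proves transcription. The cell-free band proves that the insert can encode the product. Neither shows initiation in cells.

What worries me is the missing upstream sequence. Without it, ribosomes can pass over an internal start despite its Kozak context. Its contribution can even exceed the penalty from the AUGs it contains. That rests on little evidence, with no known mechanism, so I need to test it for our gene.

First, I'll identify the relevant transcript and clone from its 5′ end through the small ORF. I'll make a second copy with all upstream AUGs mutated, and keep the existing plasmid as the baseline.

Second, I'll transfect all three into the deletion cells and measure protein and mRNA. I must use DNA, as the rescue does, because the long leader's edge can fade with delivered mRNA and become a handicap in extract. If the AUG-free copy expresses, reinitiation isn't required.

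Third, I'll tag a downstream product from another frame, using the same 3′ sequence in every construct, since that extension could itself alter expression. If the short leader gives more of this product and less microprotein from comparable RNA, the start is probably being skipped.

Fourth, I'll ask whether length alone suffices, using an unrelated AUG-free leader of equal length and GC content, then shortening the native one stepwise from its 5′ end.

Fifth, I'll mutate the microprotein's start in the best expresser. The band should vanish.

Then I can repeat the migration assay with that pair. The AUG-free leader is my likely choice, and it also avoids starting a fragment of the main protein. Rescue that depends on the small ORF's start would implicate the microprotein. Failure despite clear expression would favor the main protein, which needs its own rescue. For now, the phenotype stays unassigned.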